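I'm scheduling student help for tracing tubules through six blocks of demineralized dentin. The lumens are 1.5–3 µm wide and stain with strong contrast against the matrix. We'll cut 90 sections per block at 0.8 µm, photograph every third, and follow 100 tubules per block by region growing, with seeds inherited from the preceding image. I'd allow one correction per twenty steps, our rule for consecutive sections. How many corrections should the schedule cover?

Most people would ask whether the fills will leak into the matrix, but your strong contrast makes that a lesser concern.

The weak point is borrowing an error rate from short steps and applying it to long ones. A process that feeds each location into the next search gets less reliable as its observations move apart. With narrow targets, reliability can fall steeply enough to cancel the whole saving.

Your arithmetic gives 600 tubules × 30 images × 0.05, or 900 corrections. Yet each seed must now land in a tiny lumen 2.4 µm farther on, so I suspect that you would book far too little help.

In myelinated axons under about 4 µm, tracing this way takes more corrections in total when sections are skipped: roughly 35% more for every second and 45% more for every third. The cause is probably small shifts and changes of outline. Tubules may run more regularly, so this is a reason to check. If they behave alike, the complete series would need about 2,700 corrections and your thinned one about 3,900.

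Before fixing the schedule, photograph about thirty consecutive sections. Follow the same tubules, including the finest in their real proportion, at 0.8, 1.6 and 2.4 µm. Compare total stops across that depth, and time the corrections so you can convert them to hours. Then budget tubules × images × the rate measured at your chosen spacing. Until then, plan on every section.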